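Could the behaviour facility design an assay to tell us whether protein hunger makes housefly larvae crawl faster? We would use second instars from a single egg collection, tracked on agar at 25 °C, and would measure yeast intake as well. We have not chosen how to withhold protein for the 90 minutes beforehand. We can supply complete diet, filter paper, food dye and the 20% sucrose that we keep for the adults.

Wandering before pupation often spoils such measurements, but second instars are too young for that. The delicate step is choosing what replaces the food. A substitute has physical properties of its own, and these can produce a second need that gets mistaken for the intended one.

Your sucrose is the obvious substitute, since it supplies energy without protein, but it is strong enough that it may extract water. Any resulting haste would inflate the apparent effect of protein hunger.

Drosophila larvae kept on it for 90 minutes drink about twice their usual amount, and plain water restores their crawling, so their speed probably reflects thirst even though they also eat more yeast. We would have to check whether houseflies do likewise, with a separate rescue for each measurement.

We propose equal times on complete diet, sucrose alone, water-soaked paper, and complete diet with 20% sucrose, recording drinking, yeast intake and speed. After brief, uniform rinses, some sucrose-only larvae will get 15 minutes on water, for comparison with fed larvae and those left on sugar. Slowing would implicate water balance, while normal yeast intake on the sweetened complete diet would tie any extra appetite to protein.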